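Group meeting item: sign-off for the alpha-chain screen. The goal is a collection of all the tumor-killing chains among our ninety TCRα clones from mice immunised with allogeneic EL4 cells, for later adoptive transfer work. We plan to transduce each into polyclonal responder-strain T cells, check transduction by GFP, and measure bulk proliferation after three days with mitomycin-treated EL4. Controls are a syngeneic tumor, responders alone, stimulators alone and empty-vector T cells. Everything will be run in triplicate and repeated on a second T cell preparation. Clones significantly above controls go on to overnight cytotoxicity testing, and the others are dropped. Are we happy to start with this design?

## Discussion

The aim is to recover every killing chain, so I care most about where a good clone could be discarded. Each introduced alpha chain pairs with the endogenous beta chains of polyclonal cells, and only some pairings will recognise EL4. Chains that dominate recognition will work with many partners, while others will arm only a small fraction of cells. GFP confirms delivery but doesn't reveal that fraction.

Those cells then enter an allogeneic culture in which untransduced and empty-vector cells already respond. Transduction usually requires prior activation, which adds background proliferation. A small useful population must therefore show up above a substantial signal. The controls measure that background properly, and replication reduces noise, but neither recovers a response that the readout systematically misses.

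Would the best killers at least divide the most? I can't rely on that. Killing needs less sustained signalling than proliferation and depends much less on costimulation, which EL4 supplies poorly. Strongly reactive effectors may also destroy the stimulators early, or undergo activation-induced death on restimulation. Mitomycin stops EL4 dividing but doesn't protect it from lysis. A potent chain could thus give an ordinary or even low day-three signal and never reach the assay that would reveal its value.

False positives worry me less, since the syngeneic tumor and subsequent cytotoxicity test should remove them. False negatives are permanent in this design. I am confident that proliferation and killing can diverge, and think it likely that some useful chains would be lost, although I can't say how many.

I wouldn't sign off with proliferation as the gate. Run the overnight killing assay on all ninety clones as the primary screen, which is manageable in plates, keeping the empty-vector and syngeneic controls and the second preparation. Match GFP-positive effector numbers and use more than one effector-to-target ratio so that weaker chains remain visible. Proliferation can then describe the hits without deciding which are kept.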